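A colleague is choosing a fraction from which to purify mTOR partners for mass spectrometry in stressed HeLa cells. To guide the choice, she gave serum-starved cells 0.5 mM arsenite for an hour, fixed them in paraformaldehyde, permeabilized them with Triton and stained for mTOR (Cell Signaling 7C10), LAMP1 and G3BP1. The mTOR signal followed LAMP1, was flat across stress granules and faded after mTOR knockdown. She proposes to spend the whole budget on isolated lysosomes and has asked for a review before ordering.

Her images support a lysosomal preparation, but they give no grounds for dropping granules. After arsenite, 7C10 shows lysosomal mTOR and can miss the granule pool that another antibody reveals. Her knockdown establishes that the visible signal is specific. It cannot uncover protein that was never stained.

Before committing the budget, she should repeat the imaging with two mTOR antibodies.

1. Keep 7C10 for lysosomes and add one demonstrated to stain mTOR in granules, such as Santa Cruz sc-1549-R. If that is unavailable, screen antibodies against different epitopes on arsenite-treated cells. This addition matters most.
2. Prepare parallel coverslips of both untreated and stressed cells, because both antibodies are rabbit. Stain one with 7C10 and LAMP1, and its partner with sc-1549-R and G3BP1. Include both markers where hosts allow.
3. Stain another pair for Raptor. Arsenite moves Raptor from lysosomes to granules while 7C10 signal stays behind, so her lysosomes may be a poor source of intact mTORC1.
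4. For each antibody, divide mean intensity inside the marker mask by that in nearby cytoplasm. Do not use brightness across antibodies to decide which fraction holds more mTOR.
5. Confirm that most stressed cells have lysosomes clustered beside the nucleus, with granule signal outside the clusters. Granules containing Raptor but no mTOR should cast doubt on the antibody first.
6. Repeat the knockdown for both stains, watching the granules especially. Depleting RagA and RagB should also make the lysosomal signal diffuse.

The evidence for this antibody difference is qualitative, and cross-reactivity is not fully excluded, so the order should wait for those controls. If granule staining appears and depends on mTOR, the proteomics should cover both compartments.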